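How can a fit agree with the data and still be wrong? I have been reading about enzyme crystals modelled with zinc that actually hold manganese. Once the element is specified, refinement could explain the missing electrons as extra atomic motion or incomplete occupancy, so nothing need look amiss.

Something similar affects free energy curves fitted to simulations. Pinning the noise to sampling error leaves no room for the model's imperfections, so the curve sacrifices smoothness to chase them. Both times, a free parameter covers for a dictated one.

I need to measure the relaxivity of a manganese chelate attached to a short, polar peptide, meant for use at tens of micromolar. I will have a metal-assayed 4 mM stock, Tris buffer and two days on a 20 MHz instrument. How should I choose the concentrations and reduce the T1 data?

Fitting one line would dictate constant relaxivity, leaving the slope to cover for any change. Even short hydrophilic peptides with one gadolinium chelate can double their r1 between about 0.02 and 2 mM, probably by associating. For manganese this is only my suspicion, but slower tumbling should help it too, making a slope overstate dilute performance.

I will therefore leave r1 free at each of eight concentrations from 0.02 to 2.5 mM, calculating [1/T1 − 1/T1(buffer)]/c. I will replicate the blank and weakest tubes, since a biased blank can fake a trend. A flat plot against log concentration earns one quoted value. A rising plot gets reported whole, with its dilute plateau if there is one.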